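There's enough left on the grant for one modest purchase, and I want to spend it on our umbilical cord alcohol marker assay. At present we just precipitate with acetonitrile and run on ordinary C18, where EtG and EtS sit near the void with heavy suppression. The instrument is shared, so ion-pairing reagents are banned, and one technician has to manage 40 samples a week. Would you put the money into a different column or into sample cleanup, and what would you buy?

Buy the column. Cleanup won't fully rescue peaks that elute with the salts, and cartridges would add recurring cost and labour for about 2,000 samples a year. My pick is the Restek Raptor EtG/EtS, 100 × 2.1 mm, with guards, since it retains both without ion pairing.

1. Keep the precipitation, adding EtG-d5 and EtS-d5 beforehand.
2. Evaporate the supernatant, reconstitute in 0.1% aqueous formic acid and spin hard. Injecting acetonitrile ruins retention, so if you do that now, try this before ordering.
3. Use water and acetonitrile, each with 0.1% formic acid, starting with 5 to 35% organic over three minutes at 0.4 to 0.5 mL/min. Inject 5 µL.
4. Finish each run with a high organic wash to clear tissue lipids, re-equilibrate fully and divert the solvent front to waste.
5. Compare spiked extracts from six cords with neat standards, aiming for consistent response and retention of at least three times the void time.

A Waters HSS T3, started at 0 to 1% organic, is better if the column must serve other assays, though retention is more modest. HILIC suits you if you have no evaporator, since it accepts acetonitrile extracts, but it needs longer equilibration.

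If suppression persists, try a smaller injection, then ask suppliers for trial anion exchange cartridges before budgeting for SPE.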